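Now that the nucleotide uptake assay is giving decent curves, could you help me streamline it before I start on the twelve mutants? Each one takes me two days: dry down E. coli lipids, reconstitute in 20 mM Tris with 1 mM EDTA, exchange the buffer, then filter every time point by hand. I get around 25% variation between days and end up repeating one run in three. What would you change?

I'd batch the preparation and move to plate filtration, since fresh lipid films and hand timing are the likeliest sources of your variation.

- Prepare one lipid batch for all twelve mutants plus repeats, hydrate at 20 mg/mL, and store single-use aliquots at -80 °C.
- Reconstitute four mutants alongside wild type at a fixed protein to lipid ratio. Freeze aliquots, then thaw and extrude on the assay day, checking once that wild type survives this.
- Use spin desalting columns for parallel buffer exchange. Set the Tris pH at the assay temperature, as it shifts about 0.03 units per degree, and keep EDTA and any magnesium consistent.
- Use a multichannel pipette and a 96-well filter plate, after confirming that it retains your vesicles. Without a manifold, stop reactions with an effective inhibitor and filter them together.
- Take one full curve per mutant, then use three early time points in duplicate for initial rates.

Include wild type and protein-free liposomes every day. Correct rates for incorporated protein, measured on a gel, and report them relative to that day's wild type, using three independent reconstitutions.

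Before starting, assay one frozen wild-type batch on three days. If those agree, reconstitution was your main variable. If they don't, look at temperature, timing and washing.

If variation persists, EDTA in low-salt buffer may be destabilising your anionic vesicles by stripping divalent cations. To check, compare wild type with EGTA replacing EDTA and about 1.5 mM free Mg²⁺ from reconstitution through to the washes. Magnesium binds nucleotides, so match the concentration of the form your protein transports.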